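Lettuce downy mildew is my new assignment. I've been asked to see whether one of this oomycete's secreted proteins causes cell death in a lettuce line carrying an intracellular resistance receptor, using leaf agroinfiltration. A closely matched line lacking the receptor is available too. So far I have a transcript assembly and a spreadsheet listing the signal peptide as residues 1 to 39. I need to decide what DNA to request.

I'll request the whole coding sequence and compare it with deletions of 20, 25, 30, 35 and 39 residues, each given a start codon. Thirty-nine is suspiciously long, and overshooting by a few residues could erase a response that a longer protein would give strongly. Full length alone won't do, because some effectors need their signal peptide removed. All versions will share a vector, and I'll count any that repeatedly kills tissue only in the resistant line. The precedent is slim and comes from a fungus, so this comparison is my check.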